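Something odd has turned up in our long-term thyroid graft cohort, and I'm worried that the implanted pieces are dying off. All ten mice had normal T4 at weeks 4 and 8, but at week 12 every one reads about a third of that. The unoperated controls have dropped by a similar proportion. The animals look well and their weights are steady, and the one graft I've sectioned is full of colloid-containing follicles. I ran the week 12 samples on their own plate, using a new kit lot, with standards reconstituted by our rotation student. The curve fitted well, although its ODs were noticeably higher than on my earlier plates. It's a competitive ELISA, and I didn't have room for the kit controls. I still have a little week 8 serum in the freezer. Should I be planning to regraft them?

No, don't plan to regraft. Graft failure can't lower T4 in unoperated controls, and healthy mice with a good-looking graft point strongly to the assay.

My first suspect is the new lot or how that plate ran, followed by the standards. A good fit won't reveal either problem. In a competitive ELISA, overdiluted standards give higher ODs but make samples read high, so that mistake wouldn't explain your drop. Overconcentrated standards would make samples read low, but should lower the standard ODs. Compare the zero wells and plot both curves as B/B0: a higher zero suggests stronger conjugate or longer development, which could mask overconcentrated standards. Also check the new insert for changed reconstitution volumes, units or sample dilution, since a missed dilution factor could explain everything.

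Then run week 8 and week 12 sera from the same mice side by side, in duplicate, with fresh standards and kit controls. Include the student's standards if any remain, and spare your week 8 serum by using just a few grafted and control mice.

If both weeks read normal, the original run was faulty. If both read low, suspect the lot and ask the supplier for a replacement. If only week 12 stays low, check sample handling, bleed time and husbandry changes, then rebleed. Meanwhile, express the grafted values relative to controls on the same plate.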